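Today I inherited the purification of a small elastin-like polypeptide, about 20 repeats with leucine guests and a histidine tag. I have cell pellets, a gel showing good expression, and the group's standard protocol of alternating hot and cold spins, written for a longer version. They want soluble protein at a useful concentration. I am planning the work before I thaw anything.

The protocol assumes that cooling undoes aggregation. That can hold for the longer chain yet fail for mine, because short leucine ELPs can stay assembled far below where they first clouded. I could lose product at every cold spin.

My first priority is less time warm. Lysis in 8 M urea followed by metal-affinity purification could get me down to one thermal cycle. I will heat just enough to aggregate, spin straight away, and put the pellet on ice. Even the bench may be too warm.

My second priority is bath sonication on ice before the cold spin. I will begin with half an hour and keep topping up the ice. I will also allow over 2.5 mL of buffer per milligram to stay under 0.4 mg/mL, although dilution alone may not rescue existing precipitate.

The evidence for these numbers is thin and other groups' results vary, so I will spin a small sample first and run both fractions on a gel. If product pellets, the batch gets more cold buffer and more sonication.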